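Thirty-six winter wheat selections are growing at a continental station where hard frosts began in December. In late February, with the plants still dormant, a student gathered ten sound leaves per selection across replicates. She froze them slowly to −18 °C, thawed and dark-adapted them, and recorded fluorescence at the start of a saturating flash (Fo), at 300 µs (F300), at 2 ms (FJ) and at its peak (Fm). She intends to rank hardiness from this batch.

Light absorbed by photosystem II is either trapped for photochemistry or lost as heat and fluorescence, and freezing injury shifts the balance toward loss. The ranking follows from that accounting.

1. Reaction centers are open at Fo and closed at Fm, so the maximum fraction trapped is φ = 1 − Fo/Fm.
2. Taking Fo as a proxy for absorption per leaf area gives trapping as φFo. The remainder, Fo − φFo, is dissipation.
3. The fraction of the rise completed at 2 ms is VJ = (FJ − Fo)/(Fm − Fo). Its complement estimates the chance that an electron moves onward, making electron transport φFo(1 − VJ).
4. The initial slope per millisecond is Mo = 4(F300 − Fo)/(Fm − Fo), and Mo/VJ estimates trapping per center.
5. Dividing trapping per area by trapping per center gives the density of active centers, φFo × VJ/Mo. Using Fm as the absorption proxy gives a second density, φFm × VJ/Mo.
6. Tolerant leaves retain more centers, trapping and transport while wasting less energy. Across selection means, all four indicators should therefore correlate negatively with dissipation.

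The last link runs from leaf tolerance to plant survival. It is weak when leaves are freshly hardened, perhaps because their membranes need natural freezing first, though that explanation is unproven. Positive or mixed signs in step 6 suggest that condition and call for later sampling.

This student's leaves were gathered in late February, after months of frost and before spring growth, so that concern does not apply. She should proceed with her batch, look over the signs as a matter of routine, and rank selections from highest to lowest on the four indicators. As with any indirect assay, important choices deserve confirmation by whole-plant regrowth.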